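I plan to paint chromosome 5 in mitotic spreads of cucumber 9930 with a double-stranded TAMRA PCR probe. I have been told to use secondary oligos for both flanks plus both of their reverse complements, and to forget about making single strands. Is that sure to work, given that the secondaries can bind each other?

Yes, you can rely on it here, since the advantage is established for your line, chromosome and dye. Four secondaries paint more brightly than two, reveal more in sparsely covered regions and perform about as well as single-stranded probes with two. Your PCR product offers four binding sequences, and annealing between secondaries does not cancel the gain. Regions without probe oligos will still be dark. Order all four with TAMRA on both ends, denature them together with the double-stranded probe and hybridize overnight at 37 °C.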